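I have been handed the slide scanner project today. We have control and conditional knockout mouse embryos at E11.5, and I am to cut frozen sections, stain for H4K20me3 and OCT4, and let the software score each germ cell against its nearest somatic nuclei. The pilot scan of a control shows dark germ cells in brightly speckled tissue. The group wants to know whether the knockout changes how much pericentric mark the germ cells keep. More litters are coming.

Routinely fixed E11.5 germ cells can look empty of H4K20me3 that they still contain, even while adjacent somatic cells stain well. A scanner will record that artefact faithfully, and dividing by the neighbours will not cancel it. If both genotypes sit at background, I could miss a real difference altogether.

My instinct would be to blame overfixation and boil the slides in citrate. But retrieval alone does not prevent this false loss in paraffin, and cryosections stain without it. What I need is additional fixation.

I will fix embryos for three hours in ice-cold 4% paraformaldehyde, cut cryosections, thaw them and wash off the embedding medium in PBS. **Then both genotypes get 30 minutes of post-fixation at 37 °C**, for which 4% paraformaldehyde seems sensible. I will keep both the time and the temperature, since I do not know which matters. The support for this is qualitative, so an adjacent slide will get ten minutes at room temperature to show me the dependence myself.

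After a PBS rinse, I will block in 2% BSA and 5% donkey serum in PBS for 30 minutes at room temperature. Both primaries go on overnight at 4 °C, followed by secondaries and DAPI.

I must also reserve fresh gonadal regions, pooled by genotype, for spreads. They need six minutes in a trypsin-like enzyme at 37 °C, a wash in PBS with 5% serum, and slow drying on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. Then I can stain them too.

I will lock the exposure and export mean intensities for whole nuclei and for above-background regions overlapping dense DAPI. Spot size would mislead me, because germ cell pericentromeres cluster less. Controls should show a clearly reduced but present mark. I will believe a genotype difference, or a complete loss, only if the spreads back up the post-fixed sections.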